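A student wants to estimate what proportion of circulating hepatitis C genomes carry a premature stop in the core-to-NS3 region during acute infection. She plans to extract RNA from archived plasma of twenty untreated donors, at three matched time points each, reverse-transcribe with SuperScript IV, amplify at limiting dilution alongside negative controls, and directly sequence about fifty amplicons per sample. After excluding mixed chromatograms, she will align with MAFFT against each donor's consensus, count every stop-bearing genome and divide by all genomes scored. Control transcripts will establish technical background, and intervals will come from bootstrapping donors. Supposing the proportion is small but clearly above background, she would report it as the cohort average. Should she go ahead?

A false stop would most plausibly enter during reverse transcription. Direct sequencing at limiting dilution removes most PCR errors, because late ones are invisible and early ones usually give mixed peaks, but an error in the cDNA reads as a clean mutation. Across several kilobases, that could matter beside a small true proportion. The control transcripts pass through the same step, however, so they measure this contribution, and the supposed result clearly exceeds it.

Then I consider what those transcripts would miss. Storage damage mostly breaks RNA and lowers yield, and I see little reason for it to favour genomes with a point stop. Discarding mixed chromatograms mainly removes wells with multiple templates or early PCR errors, which should be nearly independent of true stop status. Alignment to each donor's consensus limits reading-frame mistakes, and since this region lies within one polyprotein, an in-frame stop is unambiguously premature.

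I hesitate over counting the same stop repeatedly, since a defective lineage might spread with help from intact virus. That would inflate an estimate of how often stops arise. Her question, though, is how many circulating genomes carry them, so every separately sampled genome belongs in the count. Collapsing identical stops would bias her answer downward.

Finally, fifty sequences say little about one sample, but roughly three thousand can support a cohort estimate. Matched time points and similar sampling depth give donors about equal weight, while bootstrapping donors accounts for related genomes and repeated visits. One unusual donor would appropriately widen the interval.

She should go ahead as planned. Read against the technical background she is already measuring, the cohort average carries little risk of misleading, and I am fairly confident the design answers her question.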